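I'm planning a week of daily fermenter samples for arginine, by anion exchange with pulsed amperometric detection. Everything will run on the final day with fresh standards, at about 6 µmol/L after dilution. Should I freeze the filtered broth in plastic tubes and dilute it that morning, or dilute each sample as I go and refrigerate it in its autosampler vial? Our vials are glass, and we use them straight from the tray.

Best answer: Many would worry about the electrode losing response over the week, but a single run with fresh standards takes care of that.

What matters is that you're quantifying something that hardly separates from other early material. When two substances land in the same place, they are measured as one, and the amount you care about comes out too high. People selecting self-cleaving DNA meet this when intact strands fold up, run with the cut product on a gel, and pass for activity.

Your extra substance comes with the vial. It hasn't been identified, but even water in unwashed glass gives a peak on top of arginine. Expect roughly 0.6 µmol/L when freshly filled and 2.5 after a week in the fridge. Diluting as you go could inflate your oldest samples by 30 to 40%, distorting the time course, and fresh standards can't cancel that growth.

So freeze the broth and dilute on the day. Better still, dilute it into polypropylene vials, and use those for standards and blanks too, since even fresh glass contributes about a tenth of your signal. If someone objects that containers mainly adsorb arginine, check for added signal first. Inject water from each vial type, fresh and after your longest wait. At 6 µmol/L, you want apparent arginine below 0.3 µmol/L to keep the bias under 5%.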